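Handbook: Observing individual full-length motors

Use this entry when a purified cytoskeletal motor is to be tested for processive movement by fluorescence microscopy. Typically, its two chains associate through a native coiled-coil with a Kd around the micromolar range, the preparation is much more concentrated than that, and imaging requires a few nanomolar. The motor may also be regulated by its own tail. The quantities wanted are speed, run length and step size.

1. **Choose a strictly monomeric tag remote from the tail.** This limits interference with assembly and regulation.
2. **Store the motor far above Kd, around 10 µM for myosin X.** Most chains are then dimeric.
3. **Ready each chamber, then make its own nanomolar dilution and load directly.** Everything depends on this order. The sample briefly retains the stock's dimer fraction, so an equilibrium calculation at the imaging concentration can be tens of times too low.
4. **Look for runs before adding cargo or a zipper.** A small active population is enough despite autoinhibition, and a lifetime estimated from a generic on-rate cannot rule them out.
5. **Acquire initially at 5–10 frames per second.** This suits runs lasting seconds. For myosin X, use 1 mM ATP, or about 2 µM for steps.
6. **Monitor run frequency per track length in unbleached fields, and include a delayed-loading control.** These reveal the usable interval and test for carryover.

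This practice rests on myosin X, whose dimer lifetime is unmeasured. It cannot rescue a dilute stock or dimers that dissociate faster than loading.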